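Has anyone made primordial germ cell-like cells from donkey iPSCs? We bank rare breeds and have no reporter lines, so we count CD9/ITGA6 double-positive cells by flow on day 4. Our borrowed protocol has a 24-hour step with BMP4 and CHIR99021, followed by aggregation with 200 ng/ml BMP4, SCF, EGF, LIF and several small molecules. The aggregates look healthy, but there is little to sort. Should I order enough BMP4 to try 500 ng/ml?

Try going down first, all the way to none. Specification needs BMP, but your opening step already delivers it alongside a WNT agonist. After that treatment, extra BMP4 can reduce germ cell formation in some lines, so 500 ng/ml might make matters worse. The evidence is limited and comes from rhinoceros cells, so test each donkey clone yourself.

Leave the 24-hour step alone and split the cells among 0, 5, 40 and 200 ng/ml, with equal replication. Treat zero as a recipe you might adopt. Never set your negative gate on it, because that could discard the very cells you are after. Use fluorescence-minus-one controls, run undifferentiated iPSCs for comparison, and check that both antibodies recognize the donkey proteins.

Compare day 4 percentages and yields, meaning the double-positive fraction times live cells per aggregate. Sort from every dose, including zero, and stain for SOX17, TFAP2C and POU5F1, looking also for low SOX2. These surface markers only enrich, so half or more of the sorted cells may be something else. Adopt whichever dose repeatedly gives the most verified cells.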